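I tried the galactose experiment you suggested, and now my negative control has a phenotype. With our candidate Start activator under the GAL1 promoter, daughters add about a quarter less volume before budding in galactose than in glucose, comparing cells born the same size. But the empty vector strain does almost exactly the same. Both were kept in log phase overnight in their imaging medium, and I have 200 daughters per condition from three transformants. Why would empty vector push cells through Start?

The empty vector almost certainly isn't advancing Start; the cells just grow more slowly in galactose. Daughters born the same size spend about equally long in G1 on either sugar, so slower ones add less volume. Log volume gain is growth rate times G1 duration, so going from a 90 to a 120 minute doubling time would cut it by a quarter with no change in timing.

Rescore your movies as minutes from birth to budding. Plotted against birth size, the two empty vector curves should roughly coincide, though they may not if doubling takes much over two hours.

The informative comparison is candidate against empty vector, both in galactose. Fit G1 duration against birth size, strain, sugar and the strain by sugar interaction, using transformants as your replicates. The interaction estimates your candidate's effect, and an activator should shorten G1 and reduce added volume with it. If the effect is close to zero, as your similar volumes suggest, there are three likely reasons:

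1. Extra protein may not advance Start under these conditions. The candidate may not be limiting. Run GAL1-CLN3 alongside it. If that shortens G1 at matched birth size, the assay has room to detect an activator.

2. The protein may not be induced or functional. Check by western blot, or RT-qPCR if you have no tag or antibody, and sequence the insert. Also check your background, since some S288C strains are gal2 and induce poorly.

3. Overnight induction may have selected for low expressers or allowed compensation. Suspect this if the candidate strain grows worse than the control on galactose. Grow both in 2% raffinose with selection, add 2% galactose, and score daughters born over the next 2 to 4 hours.

After rescoring, I'd check expression, then film candidate, empty vector and CLN3 together using the short induction. If that remains ambiguous, switch to the estradiol-inducible Z3EV system with its matching promoter, which lets you stay in glucose. Try 10 to 100 nM and treat the empty vector identically.

If the protein is made and CLN3 works but your candidate still does nothing, test a deletion or depletion before dropping it. An activator can be needed for timely Start without speeding it up when in excess.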